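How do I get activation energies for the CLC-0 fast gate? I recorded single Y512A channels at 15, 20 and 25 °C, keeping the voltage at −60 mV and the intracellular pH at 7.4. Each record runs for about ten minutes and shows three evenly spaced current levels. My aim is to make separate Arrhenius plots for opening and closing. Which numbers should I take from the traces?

You need per-pore rates from which slow-gate closures have been excluded. Although Y512A suppresses inactivation, expect on the order of one slow closure per second at this voltage and pH. Some last under 200 ms and merge with the tail of the fast closures, so trimming by eye fails. By calculation, if leftovers occupy 10% of the time at a true open probability of 0.6, the opening rate is about 20% too low, while the closing rate barely moves. If that error varies with temperature, it changes your slope.

1. View a copy of each trace filtered at 5 Hz to reveal slow closures. Idealize a separate 100 Hz copy into levels 0, 1 and 2.
2. Plot the fraction of zero-current dwells longer than t on a logarithmic axis against t. Fit the early straight section for τ₀. A tail above the line indicates slow closures.
3. Choose a cutoff near 5τ₀, which is 50 ms when τ₀ is 10 ms. This costs under 1% of real fast closures. Determine it afresh at each temperature.
4. Delete each longer zero-current event, together with its duration and its entry and exit transitions.
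5. From the remaining times T and transition counts N, calculate Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂), opening rate α = (N₀₁ + N₁₂)/(2T₀ + T₁) and closing rate β = (N₂₁ + N₁₀)/(2T₂ + T₁). Correct for missed events if dwells approach the filter's dead time.
6. Verify that occupancies match (1−Po)², 2Po(1−Po) and Po², and that τ₀ ≈ 1/(2α). If N₁₂/T₁ clearly exceeds α, contamination remains. No cutoff catches the briefest slow closures, so failed checks call for a model with inactivated states.
7. Plot ln α and ln β against reciprocal absolute temperature, and multiply each slope by −R. Repeat with cutoffs from 4τ₀ to 10τ₀, reporting the spread in activation energies and the fraction of time excluded.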